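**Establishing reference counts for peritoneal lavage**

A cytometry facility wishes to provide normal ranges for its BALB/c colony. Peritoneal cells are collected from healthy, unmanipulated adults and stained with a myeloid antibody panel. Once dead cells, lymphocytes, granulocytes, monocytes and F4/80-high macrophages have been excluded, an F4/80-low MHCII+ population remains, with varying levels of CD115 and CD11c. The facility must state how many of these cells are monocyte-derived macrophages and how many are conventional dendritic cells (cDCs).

At steady state, peritoneal F4/80-low MHCII+ cells that coexpress CD115 and CD11c belong to two lineages, and intracellular RELMα marks the monocyte-derived members. Classification by CD115 alone consequently transfers apparent cDCs into the macrophage total. CD64 offers no resolution of the mixture, and CD206 offers only partial resolution.

Surface labeling is performed in the cold and followed by fixation, permeabilization and RELMα staining. An identically handled fluorescence-minus-one control defines positivity. With D as the number of double-positive cells and p as their RELMα+ proportion, determined for each animal, the totals are:

Macrophages = CD115+ CD11c− cells + pD

cDCs = CD115− CD11c+ cells + (1 − p)D

The quantity (1 − p)D estimates the error of the simpler classification. Ly6C+ cells within it should be regarded as probably monocyte-derived. Where staining is indistinct, the limits obtained with p = 0 and p = 1 are reported.

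The cDC assignment is a population-level inference from limited chimera data and can be checked through Flt3L dependence. It requires fresh validation in inflamed or cytokine-treated animals.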